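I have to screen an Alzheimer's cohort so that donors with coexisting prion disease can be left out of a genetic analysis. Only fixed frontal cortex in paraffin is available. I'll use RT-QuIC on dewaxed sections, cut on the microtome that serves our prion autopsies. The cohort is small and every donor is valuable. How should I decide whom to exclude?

Screening encourages me to push sensitivity and believe every flicker. Yet when most samples are negative and the assay amplifies traces, false alarms can make up much of what it finds.

I could discard good donors because of prions left on the microtome, or because I loaded 10⁻² to 10⁻³ tissue. Dewaxed brain amplifies at those levels, but negatives sometimes do too. This varies between laboratories and remains unexplained.

Every block therefore gets separate new blades for facing and sampling. After cleanly recutting any reactive controls, I'll select the single dilution that best separates known positives from dozens of matched negatives, starting at 10⁻⁴ tissue (10% homogenate diluted 1:1,000). If just one of a donor's four wells rises, I'll run four more and judge all eight. I'll also test a clean recut before excluding that donor, because carry-over can repeat itself.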